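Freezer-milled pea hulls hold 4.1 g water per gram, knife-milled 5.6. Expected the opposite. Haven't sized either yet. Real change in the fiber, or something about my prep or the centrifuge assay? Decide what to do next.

My best bet is a real effect of particle size. Much of the water this assay measures sits between particles and inside pores, so finer grinding often lowers it by breaking up that structure and packing the pellet tighter. It needn't mean the fiber's chemistry changed.

The likeliest artifact is losing fines when I decant, which would penalize the freezer-milled powder. Next come extra moisture from opening the vial cold, and clumps that never wet through.

I'll sieve both powders first, or use laser diffraction if they blind the mesh, and measure moisture at 105 °C. Then I'll rerun them side by side in triplicate, with 1 g in 30 mL water, thorough dispersal, 18 hours of soaking in the fridge and 20 minutes at 3,000 g. I'll pipette off the supernatant, weigh each pellet wet and dried, and calculate water per gram of dry pellet. Cloudy supernatant means spinning harder for both or switching to filtration.

If the gap closes, it was moisture, wetting or lost solids. If it persists, I'll compare a shared sieve cut, say 125 to 250 µm. Similar values there would point to size, while a remaining gap would suggest altered porosity or composition. If high water holding is the goal, I'll keep the knife mill or shorten the freezer milling.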